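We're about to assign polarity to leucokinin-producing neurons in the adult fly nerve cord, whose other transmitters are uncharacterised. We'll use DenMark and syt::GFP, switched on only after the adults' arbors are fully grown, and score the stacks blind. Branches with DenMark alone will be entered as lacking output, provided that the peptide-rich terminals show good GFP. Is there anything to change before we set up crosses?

Most reviewers would ask whether the markers disturb arbor development, but your late induction takes care of that.

I'd look instead at your rule for accepting a negative. It tests the detector on one kind of target, then trusts it for all kinds, although some may lack whatever it responds to. People culturing parasitic worms run into this when they take a negative endotoxin result to mean no bacteria. Mycoplasma don't make the molecule that the assay detects, so they go unnoticed.

For you, syt::GFP is the assay, and the terminals show that it works where dense-core peptide vesicles abound. Any small clear vesicles carrying a classical transmitter could be the unnoticed population, in which case you'd enter transmitting branches as silent.

This happens in larval CCAP neurons, where DenMark-rich, syt::GFP-poor arbors make clear-vesicle synapses, probably because the reporter mostly stays with the peptide pool. The evidence is from that one cell class, so yours may be well polarised, but good terminal GFP won't tell you. Add an nsyb::GFP cross, stain both sets for leucokinin, and compare regions in single cells. DenMark with punctate nsyb::GFP and no peptide would point to a mixed branch. Check any such branch by serial-section electron microscopy, and until both reporters have been tested, enter its output as "unresolved".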